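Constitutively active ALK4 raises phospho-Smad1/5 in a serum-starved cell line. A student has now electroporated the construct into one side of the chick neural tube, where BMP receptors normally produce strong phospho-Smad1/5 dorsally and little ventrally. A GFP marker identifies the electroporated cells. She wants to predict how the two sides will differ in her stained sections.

Two sources feed the stain. Let E be the normal BMP signal, f the fraction that survives transgene expression, and D the direct output of ALK4. Then:

Observed = fE + D

Change = D − (1 − f)E

Starved cells have E near zero, so they reveal only D. In tissue, excess ALK4 may occupy type II receptors that BMP receptors also need, lowering f. Its preferred substrates, Smad2/3, may meanwhile keep D small. Whenever (1 − f)E exceeds D, an activated receptor pushes staining below normal.

Each term suggests a test. Look dorsally for loss and ventrally for gain, using the unelectroporated side to verify staining and BMP receptor knockdown as a reference for loss. Above all, try raising f by co-expressing the shared receptor ACVR2A, with an ACVR2A-only control. Recovery or overshoot supports titration without proving it, since the extra partner could also raise D.

To expose D, deplete Smad2/3 with and without ALK4, then check whether any gain survives BMP receptor knockdown. Examine ALK4 loss of function before claiming that it normally restrains BMP signaling.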